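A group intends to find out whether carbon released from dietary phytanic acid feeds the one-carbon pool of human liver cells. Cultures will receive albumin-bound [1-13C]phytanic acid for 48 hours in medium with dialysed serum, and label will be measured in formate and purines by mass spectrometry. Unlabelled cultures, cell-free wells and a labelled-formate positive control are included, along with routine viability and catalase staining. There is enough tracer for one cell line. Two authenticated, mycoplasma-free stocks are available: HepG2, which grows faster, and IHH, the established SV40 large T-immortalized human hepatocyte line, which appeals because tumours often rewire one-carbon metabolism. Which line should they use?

The label sits on the carbon that alpha-oxidation removes. Phytanoyl-CoA is hydroxylated and cleaved in peroxisomes, releasing carbon 1 as formyl-CoA, which yields formate. The tracer therefore suits the question, provided the cells can perform those steps.

Does avoiding a tumour line buy much? HepG2 may produce abundant formate from serine, diluting the label, and its fluxes may differ from those of normal liver. But large T antigen disables p53 and Rb, which also alters nucleotide and one-carbon metabolism. IHH is an imperfect escape from that concern, and rewiring is more likely to change the size of the contribution than to abolish it.

What could abolish it? Phytanoyl-CoA hydroxylase must enter the peroxisome through a type 2 targeting signal, which requires the receptor PEX7. The established IHH line has a defect in this import route, with PEX7 deficiency and impaired phytanic acid alpha-oxidation. Unlabelled formate and purines in those cells could therefore reflect a peculiarity of the line while appearing to answer a question about human liver.

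Would the planned controls expose that? Catalase enters through the separate PEX5 route, so its staining can look reassuringly punctate while the hydroxylase is excluded. Labelled formate enters downstream of the block and should label purines normally. Unlabelled cultures and cell-free wells establish background, while authentication confirms identity without testing this pathway. Every control could pass around a misleading negative.

HepG2 retains functional peroxisomes and can alpha-oxidize phytanic acid. Its faster growth also helps, since dialysed serum limits purine salvage and dividing cells must draw on one-carbon units to make new purines. Dilution remains a risk, so weak enrichment would say little about the contribution in normal hepatocytes, but clear labelling would support the proposed route in a human liver-derived cell.

With tracer for only one line, the group should use HepG2.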